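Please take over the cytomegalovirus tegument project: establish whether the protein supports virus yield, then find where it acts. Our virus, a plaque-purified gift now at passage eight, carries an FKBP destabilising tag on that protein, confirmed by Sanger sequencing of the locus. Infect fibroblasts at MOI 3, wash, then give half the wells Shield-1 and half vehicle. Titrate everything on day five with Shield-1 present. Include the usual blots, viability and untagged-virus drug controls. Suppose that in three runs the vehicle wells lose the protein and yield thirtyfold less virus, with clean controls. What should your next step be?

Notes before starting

A thirtyfold drop in three runs is well beyond titration scatter, so what I need to settle is whether losing the protein explains it. Passage eight gives me brief pause, since cytomegalovirus picks up mutations in fibroblasts and Sanger sequencing covers only the tagged locus. But both sets of wells receive the same stock and are split only after infection. Any passenger mutation is present on both sides and cannot by itself create a dependence on Shield-1. Rebuilding the virus or sequencing its whole genome would not change this inference.

The ligand itself does go into only half the wells. If it boosted replication generally, the untagged virus would show that, and if either treatment harmed the cells, viability would fall. Both controls are clean. The tag might somewhat impair the protein even when stabilised, but that would tend to shrink the gap, and the blots confirm that withdrawal really removes it.

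Could the titration manufacture the result? Everything is plated with Shield-1, so progeny from either condition can make stable protein, and carryover is immaterial. Particles assembled without the protein might still start infection poorly, but that would be a real tegument function, and one I can distinguish from making fewer particles. Similarly, protein arriving in the inoculum could hide a role at entry. That limits what I can exclude early in infection without undermining the yield defect.

I am therefore confident that the protein supports infectious yield in these fibroblasts, and I will move on to locating the block with this same stock. The next experiment is a time course at MOI 3, with and without Shield-1, following immediate-early, early and late proteins, viral DNA accumulation, and cell-associated versus released infectivity, alongside nuclease-protected genomes in the medium. Reduced DNA would place the defect at or before replication. Normal DNA and late proteins with few released particles would point to assembly or egress, while normal particle numbers with low titre would point to defective virions.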